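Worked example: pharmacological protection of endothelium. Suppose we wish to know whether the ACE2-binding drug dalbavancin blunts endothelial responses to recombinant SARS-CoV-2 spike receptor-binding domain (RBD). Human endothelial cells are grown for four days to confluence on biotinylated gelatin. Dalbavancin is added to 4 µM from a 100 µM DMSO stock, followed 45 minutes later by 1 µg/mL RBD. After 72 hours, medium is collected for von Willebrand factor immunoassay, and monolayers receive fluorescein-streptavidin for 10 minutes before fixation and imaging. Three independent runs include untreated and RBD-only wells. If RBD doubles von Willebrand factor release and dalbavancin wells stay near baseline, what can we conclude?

First work out what else arrives with the drug. Reaching 4 µM from 100 µM is a 1:25 dilution, so those wells contain 4% DMSO, about forty times the customary 0.1%. Neither comparison group contains any. Over 72 hours, that much solvent is likely to injure endothelial cells and alter secretion, so low von Willebrand factor could simply reflect fewer or poorly functioning cells. The streptavidin images might reveal damage, but cannot separate drug from solvent.

The experiment needs repeating with a 4 mM stock, 0.1% DMSO in every group, drug-only wells and a viable cell count. As it stands, we cannot conclude that dalbavancin protects the endothelium.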